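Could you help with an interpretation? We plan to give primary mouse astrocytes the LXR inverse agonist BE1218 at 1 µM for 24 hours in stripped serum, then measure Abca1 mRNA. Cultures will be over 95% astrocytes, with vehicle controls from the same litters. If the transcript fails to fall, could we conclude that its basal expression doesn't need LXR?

Contaminating microglia are the usual concern, but your purity makes them a minor one. I would look harder at the fact that only a published description says your treatment turns the receptor down. Such descriptions don't always carry between cells or promoters, probably because the outcome depends on which coregulators the ligand favours. If BE1218 stimulates LXR in your cultures, Abca1 could hold steady or rise, and you would dismiss a receptor you had never inhibited.

Neither the label nor the scaffold establishes direction. BE1218 provisionally counts as a partial activator of the ABCA1 reporter in astrocytoma cells, while its relatives GSK2033 and SR9238 suppress it. In mouse astrocytes, that is only grounds for suspicion.

Run curves of all three up to 1 µM, with vehicle and T0901317, measuring Abca1, a second LXR target and viability. Call a compound a suppressor only where it takes expression below vehicle at your working dose, and use SRC1 coactivator recruitment to LXRβ as supporting evidence.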